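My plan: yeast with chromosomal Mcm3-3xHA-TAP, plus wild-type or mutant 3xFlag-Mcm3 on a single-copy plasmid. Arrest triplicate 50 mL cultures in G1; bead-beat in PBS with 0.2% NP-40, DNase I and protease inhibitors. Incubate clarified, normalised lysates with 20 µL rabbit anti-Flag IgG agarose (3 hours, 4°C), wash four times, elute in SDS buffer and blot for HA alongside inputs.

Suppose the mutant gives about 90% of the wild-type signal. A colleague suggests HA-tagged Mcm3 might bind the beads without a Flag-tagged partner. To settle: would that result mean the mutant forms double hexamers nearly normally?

The readout assumes that HA-tagged Mcm3 reaches the beads only through a Flag-tagged partner. Each hexamer holds one Mcm3, so recovering both would then suggest a double hexamer. Ordinary stickiness would probably be modest after four detergent washes, but this construct has a specific route onto the beads. A standard TAP tag contains protein A domains, which bind tightly to the Fc region of rabbit IgG, and the resin is coated with rabbit IgG. The antibody's specificity for Flag makes no difference to that.

Mcm3-3xHA-TAP will therefore be captured directly, whether it is free, in a single hexamer or in a double hexamer. The washes will not remove it, and SDS will elute it. Both strains carry the same chromosomal fusion, so they should give similar HA signals even if the mutant forms no double hexamers. Triplicates and matched inputs would simply reproduce that similarity.

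The fix is to retag chromosomal Mcm3 with 3xHA alone, or to cleave off protein A with TEV and confirm complete cleavage before the pull-down. A strain with untagged plasmid Mcm3 should be run alongside and give almost no HA signal. A G2/M arrest would check that the remaining signal depends on MCM loading.

So no, 90% would not mean that the mutant forms double hexamers nearly normally. It is about what direct binding of the TAP tag would give for either a functional or a dead mutant.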